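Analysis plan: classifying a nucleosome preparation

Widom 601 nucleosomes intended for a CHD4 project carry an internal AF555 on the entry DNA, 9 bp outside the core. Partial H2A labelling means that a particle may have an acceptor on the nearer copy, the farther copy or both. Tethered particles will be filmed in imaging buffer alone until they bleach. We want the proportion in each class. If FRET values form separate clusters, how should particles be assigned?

Particles will be assigned by reading FRET as dye proximity. That reading needs extra care when CHD4 is present and a change is taken to mean ATP-driven sliding, because binding alone produces rises and resets on this substrate, and the entry dye reduces sliding. Those results vary by lab, so the later remodelling work will check this construct for itself. The present movies contain only nucleosomes and buffer. No enzyme binds and no sliding is measured, so classification needs neither nucleotide controls nor a sliding gel.

We will retain spots with a single donor bleaching step, apply the usual background and channel corrections, and average each particle's FRET before the first bleaching event. Among particles with one acceptor bleaching step, the higher cluster will be assigned to the nearer H2A and the lower cluster to the farther H2A. Two acceptor steps will identify double labelling. Donor-only spots will be excluded, and each class will be reported as a fraction of the accepted particles.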